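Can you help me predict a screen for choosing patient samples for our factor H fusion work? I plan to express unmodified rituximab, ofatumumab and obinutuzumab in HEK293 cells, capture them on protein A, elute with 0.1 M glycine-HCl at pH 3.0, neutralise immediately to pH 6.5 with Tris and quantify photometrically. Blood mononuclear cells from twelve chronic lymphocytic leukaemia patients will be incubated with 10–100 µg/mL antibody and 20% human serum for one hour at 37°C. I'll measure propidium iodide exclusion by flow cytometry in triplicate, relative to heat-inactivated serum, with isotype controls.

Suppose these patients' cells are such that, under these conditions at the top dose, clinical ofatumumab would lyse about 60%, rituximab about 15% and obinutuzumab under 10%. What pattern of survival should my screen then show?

One hour in 20% serum mainly measures complement lysis, so the question is whether these preparations will activate complement as the clinical products do. HEK293 expression changes Fc glycosylation, most notably leaving obinutuzumab without its engineered low fucose content. That chiefly affects Fc receptor binding and cellular killing, which should be slight in a short assay dominated by leukaemic cells. Differences in galactosylation may shift complement activity modestly, but are unlikely to close a fourfold gap rooted in epitope position and CD20 clustering.

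Acid elution could also produce aggregates that consume complement. This would require substantial aggregation, whereas brief exposure to pH 3.0 followed by immediate neutralisation normally leaves these IgG1 antibodies largely monomeric. Finally, obinutuzumab can kill cells directly, but little such death is expected within an hour, and it would also occur in the heat-inactivated reference.

The screen should therefore reproduce the clinical pattern. At 100 µg/mL, survival relative to heat-inactivated serum should be roughly 40% with ofatumumab, 85% with rituximab and above 90% with obinutuzumab, with isotype controls near 100%. Lower doses should give similar or higher survival, and individual patients will vary with CD20 density and complement regulator expression.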